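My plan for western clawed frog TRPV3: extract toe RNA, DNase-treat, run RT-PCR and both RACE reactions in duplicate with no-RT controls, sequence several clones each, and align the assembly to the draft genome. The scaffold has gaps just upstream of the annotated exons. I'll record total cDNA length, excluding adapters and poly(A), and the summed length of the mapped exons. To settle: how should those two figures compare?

The cDNA should be at least as long as the summed mapped exons, and will probably be longer, with the excess at the 5′ end. The figures will match if the gaps contain no exonic sequence.

The cDNA comes from the transcript itself, whereas an exon can map only if its sequence is in the draft. Any first exons lying in the upstream gaps will count towards the cDNA length alone.

Could an unmatched 5′ stretch be a RACE artefact? Mispriming or template switching would tend to give products that differ between reactions, and DNase treatment and the no-RT controls cover genomic carryover. The same sequence, joined to the same exon boundary in clones from both reactions, is very unlikely to be accidental, and the gaps already explain its failure to map. Clones that merely stop at different points reflect incomplete reverse transcription or varied start sites.

Record both lengths, and report a reproducible 5′ excess as exonic sequence missing from the draft assembly.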